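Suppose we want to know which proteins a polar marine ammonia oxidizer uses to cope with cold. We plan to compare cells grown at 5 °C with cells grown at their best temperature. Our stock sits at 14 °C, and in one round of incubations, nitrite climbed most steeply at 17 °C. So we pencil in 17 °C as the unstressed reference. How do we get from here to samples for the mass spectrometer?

First, passage that reference at least three times, alongside 14 and 20 °C, at matched dilution and nitrite concentration. Compare the exponential slopes of ln(nitrite) against time, and harvest at the fastest temperature whose slope holds steady against the 14 °C control. Why bother? Because the early leader can fade, even beyond passage two. Your reference would then be heat-stressed, distorting every protein ratio. We know of this fading from just one strain, so let the transfers decide. And start the cold cultures today, since they may need a year.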